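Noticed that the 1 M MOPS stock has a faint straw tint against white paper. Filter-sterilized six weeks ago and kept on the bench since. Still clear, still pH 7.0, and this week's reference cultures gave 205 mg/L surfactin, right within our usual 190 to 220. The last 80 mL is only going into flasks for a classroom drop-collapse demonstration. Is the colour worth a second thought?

No, go ahead and use it. MOPS solutions commonly turn faintly yellow with age and light, and six weeks on the bench is enough to explain a straw tint. Yours is clear, holds its pH and has just supported a normal surfactin yield, which is more than enough assurance for a drop-collapse demonstration.

When you make the next bottle, filter-sterilize it as before and keep it in a cupboard or wrapped in foil to slow the yellowing.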